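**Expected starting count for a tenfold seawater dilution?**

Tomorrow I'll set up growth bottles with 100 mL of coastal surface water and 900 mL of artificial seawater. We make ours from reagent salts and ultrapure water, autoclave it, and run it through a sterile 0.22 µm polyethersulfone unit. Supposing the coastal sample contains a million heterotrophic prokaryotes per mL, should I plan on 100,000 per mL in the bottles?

That figure is right. The calculation changes when the diluent is made by filtering natural seawater, since roughly one in ten of its heterotrophic prokaryotes, mostly the smaller ones, gets through that kind of membrane. You would then count the filtrate, or assume 12% passage, and include those cells. Your diluent starts as salts and ultrapure water and is sterile, so it has no seawater community to carry over. The coastal sample supplies all the cells. Plan on 1,000,000 × 0.1 = 100,000 per mL and set up the bottles.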